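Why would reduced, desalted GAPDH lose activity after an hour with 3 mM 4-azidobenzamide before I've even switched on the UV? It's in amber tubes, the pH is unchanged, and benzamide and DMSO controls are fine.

Most likely the azide is reacting with GAPDH's catalytic cysteine in the dark. Thiols can attack aryl azides without light, and you have a large excess of a somewhat electron-poor azide facing an unusually reactive thiolate, with no reductant left to protect it. Your benzamide control fits this, although it doesn't exclude a contaminant.

I'd consider these causes, in order:

1. The azide covalently modifies or oxidizes the cysteine. Attack by the thiol releases nitrogen and leaves a sulfenamide (protein-S-NH-aryl), adding about 134 Da per subunit, the same as a photoadduct. Oxidation to a disulfide or sulfenic acid should reverse with DTT, and the azide would become 4-aminobenzamide (MH+ 137). Less probe and a shorter exposure should reduce either.

2. The stock contains a thiol-reactive impurity, such as copper or residual diazotization reagents. At 3 mM, even 0.1% gives 3 micromolar, which may match your enzyme. Try repurified material, freshly dissolved, with 1 mM EDTA.

3. The compound inhibits reversibly or precipitates the enzyme. Reversible inhibition should appear immediately and disappear on desalting, while precipitation shows up as protein lost after a spin.

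To separate these, assay at 0, 15, 30 and 60 minutes, handling one tube under red light to exclude stray photolysis. Then desalt and split the sample, giving half 10 mM DTT for 30 minutes, and measure activity and intact mass on both. Recovery with DTT points to reversible sulfur chemistry, which could include a sulfenamide adduct. No recovery, with gains of 32 or 48 Da, suggests overoxidation. Protection by glyceraldehyde 3-phosphate would further implicate the active site.

Look 32 Da below the parent too, for sulfur loss. Its origin is uncertain, but if it falls and the +134 peak rises with gentler source conditions, the adduct is probably fragmenting and its peak understates the damage. Pretreating with iodoacetamide should prevent both peaks if they need the thiol.

For the next labeling, try 0.1 to 0.5 mM probe, mix on ice and irradiate within a couple of minutes, always alongside a dark control. Including about 1 mM NAD+ may stabilize the enzyme if you aren't targeting its pocket. Don't add DTT to the labeling mixture, because it rapidly destroys aryl azides. If the dark loss persists with clean compound, switch to a diazirine.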